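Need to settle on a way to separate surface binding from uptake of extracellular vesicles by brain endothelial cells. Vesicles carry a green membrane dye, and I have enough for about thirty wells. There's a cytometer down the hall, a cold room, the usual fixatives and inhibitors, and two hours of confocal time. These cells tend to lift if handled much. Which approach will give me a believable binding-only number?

I'd bind the vesicles at 4°C, fix the cells in place and use the confocal. Cold largely stops endocytosis, and imaging avoids detaching the cells.

Use coated, glass-bottomed wells. Chill for 15 minutes in HEPES-buffered medium, add cold vesicles for 45 to 60 minutes, then wash gently three times with cold PBS containing calcium and magnesium. Fix in 4% formaldehyde for 20 minutes, starting in the cold because uptake resumes quickly on warming. Outline the surface with far-red wheat germ agglutinin, without detergent.

I'd divide the vesicles this way:

- Use six wells to choose a dose and check that the layer survives.
- Use eighteen for 4°C versus 37°C, in triplicate on three days.
- Keep six for repeats.

Add untreated cells and a vesicle-free dye preparation processed identically, since dye aggregates mimic vesicles. Image everything in one session, taking two short z-stacks per well at identical settings. Report background-subtracted fluorescence per cell as binding at 4°C, since cold can also reduce binding. These cells are thin, so check for internal signal near the nucleus.

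If chilling lifts them, try lightly prefixed, glycine-quenched cells. Fixing first can alter binding sites and inflate binding in some systems, so check against any intact, unfixed cells at 4°C before trusting that number. I'd skip inhibitors, which block uptake incompletely, and cytometry, because harvesting can strip bound vesicles.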